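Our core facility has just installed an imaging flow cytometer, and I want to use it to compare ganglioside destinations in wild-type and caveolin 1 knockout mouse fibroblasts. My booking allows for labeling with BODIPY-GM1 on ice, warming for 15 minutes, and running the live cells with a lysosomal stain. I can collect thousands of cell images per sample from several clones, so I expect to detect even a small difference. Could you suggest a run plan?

A quick run could give you a very precise match between genotypes and the mistaken conclusion that caveolae have no role in sorting. Collecting more cells cannot reveal a defect that has yet to develop. Caveolae bud slowly, other routes probably dominate the first minutes, and missorting appears after hours of excess lipid. Delaying acquisition after a cold pulse supplies no extra lipid either.

1. While the cells are still attached, give them 5 µM albumin-complexed BODIPY-GM1 for 3 hours at 37 °C without removing the probe.
2. Wash and chase in probe-free medium for 1 hour at 37 °C. Add 20 nM LysoTracker Deep Red toward the end.
3. Prepare cold-binding and 15-minute samples in parallel. These are controls and should agree between genotypes.
4. Detach all samples identically and run them promptly, gating on live, focused single cells.
5. Calculate background-corrected BODIPY intensity inside the LysoTracker mask divided by whole-cell intensity. Displace one channel by more than a punctum's width to estimate chance overlap.
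6. Record total fluorescence as retained probe, and summarize both measures by clone.

Loaded knockouts should retain more probe and have more of it in lysosomes. Rounding crowds organelles together, so also inspect attached cells by microscopy. Wild-type cells should have a perinuclear pool, which you can test with a Golgi marker.

Rule out a fluorophore effect by loading 5 µM unlabeled GM1 with 0.2% albumin for 3 hours and looking for inclusions with 0.5 µM Nile red. Use thin-layer chromatography and a cathepsin substrate to confirm similar probe metabolism and lysosomal function.

Reports from different laboratories are mixed, and the localization evidence is largely qualitative. Check the separation in a small pilot, ideally including knockouts with caveolin 1 restored. This design tests sorting under lipid excess and does not measure initial uptake rates.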